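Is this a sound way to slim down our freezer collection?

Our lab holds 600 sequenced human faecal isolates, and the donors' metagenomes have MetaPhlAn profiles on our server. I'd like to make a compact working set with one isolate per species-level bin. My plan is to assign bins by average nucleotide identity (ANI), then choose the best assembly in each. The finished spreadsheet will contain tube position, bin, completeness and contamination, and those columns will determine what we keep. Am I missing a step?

Getting the ANI grouping right matters most, since it determines which tubes count as redundant. Run FastANI against each bin's centroid, or a representative where no centroid exists, and take the best hit above 94% identity and 30% alignment. That threshold allows for somewhat broad species and can leave members of a bin up to 10–12% apart, so one isolate won't capture all their diversity. Cluster the genomes without an accepted hit among themselves, so that you don't discard unusual ones. Then choose a highly complete assembly with little contamination from each group.

An extra step becomes necessary when people attach marker-based abundances to isolates. A profiler can report a gut genome under a different bin from its ANI assignment, and they need to profile simulated reads to learn which row to use. Your selection depends only on genome grouping and assembly quality. Nothing from the donors' profiles enters the spreadsheet, so a naming disagreement couldn't change which tube you keep.

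Your plan is sound. Dereplicate with the ANI labels and build the working set.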